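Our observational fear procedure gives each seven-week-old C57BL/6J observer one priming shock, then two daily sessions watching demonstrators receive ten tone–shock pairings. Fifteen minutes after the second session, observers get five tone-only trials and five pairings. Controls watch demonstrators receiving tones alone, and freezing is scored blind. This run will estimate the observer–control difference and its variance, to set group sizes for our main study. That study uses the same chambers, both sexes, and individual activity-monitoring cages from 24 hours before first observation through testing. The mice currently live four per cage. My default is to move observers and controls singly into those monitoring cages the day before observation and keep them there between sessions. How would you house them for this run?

This run has to supply a difference and a variance that will hold in the main study, so I need to judge the housing by how well those numbers will transfer.

The monitoring cage records activity, but it also isolates the mouse and puts it somewhere unfamiliar. At seven weeks, either could alter arousal, attention to a demonstrator and freezing. Isolation might enlarge or shrink the observer–control difference, and giving controls the same housing would not cancel such an interaction. But the main study imposes the same isolation from 24 hours before first observation through testing. Whatever it does belongs in the effect I am trying to estimate.

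Would keeping four per cage be a safer baseline? Returning observers to cagemates could buffer their fear or pass stress to controls, and shared cages would add correlation between animals. None of that will happen between sessions in the main study, so group housing could give me the wrong mean and the wrong spread. Moving them earlier to let them settle has a similar flaw, because it lengthens isolation and reduces the novelty that the main-study mice will experience. Ordinary single cages would reproduce the separation but not the monitoring environment.

The priming shock could sensitise the mice or leave some contextual fear, and isolation might amplify that. Likewise, the fifteen-minute gap means that test freezing may include lingering arousal, and the five pairings add direct learning. These affect what the freezing means, but they are features of the procedure being sized, and changing the housing would not remove them. The chambers are the same, and blind scoring covers observer expectations at the bench.

Males and females may respond differently to separation. That would again be variation the main study has to carry, so it gives me no reason to house either differently. A group-housed comparison arm would tell me whether isolation matters, but it would divert animals from the variance estimate to a question that I do not need answered.

I would keep the default: move observers and controls singly into the monitoring cages 24 hours before first observation, and keep them there between sessions and through testing, just as in the main study.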